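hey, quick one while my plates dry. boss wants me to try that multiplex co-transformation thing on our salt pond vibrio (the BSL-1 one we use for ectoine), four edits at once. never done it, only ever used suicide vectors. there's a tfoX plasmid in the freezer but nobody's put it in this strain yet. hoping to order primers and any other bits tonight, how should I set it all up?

I'd get the tfoX plasmid in and test one edit before trying four. Multiplexing (MuGENT) needs high transformation efficiency, and some isolates barely respond. Check that the plasmid's marker suits your strain, then conjugate it in as you would your suicide vectors, assuming it has an oriT.

The method mixes one selectable PCR product with an excess of unmarked ones, since cells that take up one often take up others. Tonight I'd order:

- Primers for a resistance cassette with 3 kb arms, joined by overlap PCR. Replacing dns is handy because its nuclease degrades donor DNA.
- Primers for a second marker at that locus, so you can swap markers each round.
- Primers for each unmarked edit, also with 3 kb arms.
- Screening primers giving distinct band sizes for each edit.
- High-fidelity polymerase, Instant Ocean and IPTG, if that's your plasmid's inducer.

Start from the V. natriegens protocol:

- Grow overnight at 30 °C in your usual salty medium with plasmid selection and 100 µM IPTG.
- Dilute 3.5 µL into 350 µL of 28 g/L Instant Ocean with IPTG. Try your strain's preferred salinity alongside.
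- Add about 50 ng of selected product and, when co-transforming, up to 3 µg of each unmarked product. Include a no-DNA control.
- Leave static for five hours at 30 °C, add 1 mL of medium and shake for one to two hours.
- Plate on selection, with dilutions on plain plates for viable counts.

If the marker alone gives thousands of colonies, try all four edits and screen about 48 by PCR. Expect mostly partial sets, and take the best clone through another round or two. Restreak and sequence before curing the plasmid.

If you get few colonies, vary salinity and induction. Next, clone qstR behind tfoX in the same operon and compare with tfoX alone. DNA uptake also needs this second regulator, and some strains may make too little, though adding it is less promising if you get no transformants at all. If yields stay low, delete dns with a suicide vector and retry. If that fails, sequential suicide vector edits will be quicker than further optimising.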